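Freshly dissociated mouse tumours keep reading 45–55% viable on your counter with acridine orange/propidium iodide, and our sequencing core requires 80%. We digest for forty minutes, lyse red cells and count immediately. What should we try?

Try a gentler digestion first, followed by dead cell removal if needed. Trim away necrotic tissue, mince to 1 to 2 mm with a sharp blade and digest for 20 minutes at 37°C. Move the released cells into cold medium with serum, and digest only the remaining pieces further. Include DNase I at about 0.1 mg/mL and pipette with wide-bore tips.

Red cell lysis is the next suspect. Limit it to one or two minutes and quench promptly, or skip it if the pellet is pale. Wash at 300 g for five minutes before counting, and check the counter images, because free nuclei and DNA-containing debris can score as dead cells.

To find the loss, split one tumour between 20 and 40 minute digests and count each before and after lysis. If all four readings are poor, the tumour probably contains many dead cells already, so harvest smaller ones and process them promptly.

From 50%, you will probably still need a magnetic annexin V dead cell removal kit. Use its calcium-containing buffer without EDTA, and start with several times the cells you need. If that falls short, sort live cells with a 100 µm nozzle, or ask the core about single-nucleus sequencing. On your practice run, recount after 30 minutes on ice to mimic the handover.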